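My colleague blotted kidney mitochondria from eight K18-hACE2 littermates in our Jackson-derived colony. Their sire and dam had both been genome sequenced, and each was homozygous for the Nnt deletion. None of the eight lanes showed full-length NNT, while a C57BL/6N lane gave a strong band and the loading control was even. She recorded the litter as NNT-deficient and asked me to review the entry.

Most people would read the blank lanes as the expected C57BL/6J deficiency, and here that reading is right. It becomes unsafe when the expectation rests on a supplier's label or a history of backcrossing, because K18-hACE2 has SJL/J ancestry and even mice from Jackson can carry intact Nnt. Such animals need individual genotyping.

These pups, however, have two verified homozygous deletion parents, so there was no intact allele to inherit. The controls also show that the blot worked. I approved the entry as written, with no further testing of the litter.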